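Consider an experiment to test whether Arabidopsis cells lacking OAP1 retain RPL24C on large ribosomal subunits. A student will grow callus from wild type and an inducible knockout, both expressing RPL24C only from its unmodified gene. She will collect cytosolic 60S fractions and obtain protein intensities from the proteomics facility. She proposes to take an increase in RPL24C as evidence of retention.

Following the substrate is misleading in one closely related setting. When RPL24C-YFP is imaged in Arabidopsis root meristems, its cytosolic signal is high to begin with and declines after OPNR complex knockout. Microscopists there turn to YFP-NOG1-1 or BUD20-YFP.

This student, however, is measuring the native protein in fractions from callus. That measurement gives the expected enrichment after loss of either OAP1 or CDC48D, so she needs no substitute reporter.

Harvest the callus six days after induction and prepare extracts without detergent. Resolve them on 15% to 60% sucrose gradients, handling the wild type in parallel, and submit the 60S fractions for mass spectrometry. Divide each protein's intensity by the total signal in its sample, then compare genotypes. RPL24C should be higher in the knockout, as should NOG1-1 and BUD20.

The result is properly described as increased co-sedimentation with 60S particles, since a gradient does not observe release itself. The student should proceed as planned and read a rise in RPL24C as support for retention.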